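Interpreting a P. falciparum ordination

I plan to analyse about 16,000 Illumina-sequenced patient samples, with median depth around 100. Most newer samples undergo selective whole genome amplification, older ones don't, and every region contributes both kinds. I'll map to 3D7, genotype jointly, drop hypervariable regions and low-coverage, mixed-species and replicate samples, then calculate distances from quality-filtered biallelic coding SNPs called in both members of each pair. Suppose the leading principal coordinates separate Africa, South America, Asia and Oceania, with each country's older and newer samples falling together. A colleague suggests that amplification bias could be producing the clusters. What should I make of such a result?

Parasite DNA starts in blood, mixed with human DNA. Selective amplification favours fragments near its primer sites, leaving some regions thinly covered and sometimes losing minority clones. Sequencing inherits that unevenness, and mapping to 3D7 loses highly divergent reads, mostly from the hypervariable regions already excluded. At a median depth near 100, most remaining coding sites are well covered. Poorly covered sites largely become missing calls, which drop out of each pairwise distance instead of counting as differences.

What survives is occasional amplification error or allele dropout in mixed infections. To create the leading axes, these errors would have to rival continental allele frequency differences across thousands of SNPs and also track geography. Yet every region contributes both preparations. A dominant amplification effect would therefore split each country's older and newer samples, whereas they fall together.

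The clusters should be read as real geographic population structure, consistent with restricted gene flow between continents. Amplification might contribute slightly to minor axes or estimates of within-host diversity, but it does not explain this separation. Colouring the ordination by preparation method would show the colleague why.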